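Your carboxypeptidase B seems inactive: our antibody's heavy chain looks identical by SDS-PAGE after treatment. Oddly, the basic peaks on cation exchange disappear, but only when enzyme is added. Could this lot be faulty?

Your results indicate that the enzyme is working, and I see no reason to suspect the lot. Carboxypeptidase B removes the C-terminal lysine from each heavy chain, a loss of just 128 Da from about 50 kDa. SDS-PAGE cannot resolve that, so the band should look identical.

Cation exchange does see the change, because each lysine carries a positive charge. Antibodies with one or two of these lysines elute as basic peaks and move into the main peak after digestion. That this happens only with enzyme added is the expected result.

To check, integrate the traces you already have. The area lost from the basic peaks should reappear largely in the main peak, with total area roughly unchanged. The drop in percentage basic area estimates how much of your antibody carried C-terminal lysine.

If you need direct confirmation, run LC-MS on reduced, deglycosylated samples and look for the disappearance of the heavy chain species 128 Da above the main form. Otherwise, keep your current conditions and use cation exchange as the readout, with a no-enzyme control alongside. A few frozen aliquots of this untreated antibody will make a handy positive control for future lots.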